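When does a failure to bind rule a partner out? Immunologists sort plasma antibodies against HIV by trying to remove them with an isolated envelope subunit. Those directed at one sugar site often stay behind and get assigned elsewhere, possibly because they prefer the assembled envelope, or because the subunit carries different sugars.

Biochemists meet something similar with gephyrin, a scaffold protein of synapses. Its purified trimers form no stable complex with a shortened form of its partner collybistin in plain buffer. Larger gephyrin assemblies or brain lipids allow one, probably by favouring a contact between gephyrin molecules. In both fields, a reduced preparation turns away a real partner.

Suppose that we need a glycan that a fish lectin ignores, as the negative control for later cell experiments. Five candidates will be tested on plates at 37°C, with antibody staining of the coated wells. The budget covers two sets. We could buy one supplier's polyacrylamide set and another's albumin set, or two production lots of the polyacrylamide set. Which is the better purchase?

The choice rests on a negative obtained with a substitute for the cell surface, and substitutes can lack the arrangement that binding requires. The conjugate corresponds to the lone subunit or the bare trimer. Two lots could agree perfectly and still lead us to adopt a real ligand as our control. However, albumin restores nothing native, as lipids do for gephyrin. It is simply another presentation, and is not known to be generally better.

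Buy the two different sets, because a glycan can bind on one carrier alone. The evidence is sparse and restricted access only a suspicion, but staining cannot establish that the lectin reaches the sugar. Coat both forms at about 10 µg/ml, subtract the matching glycan-free carrier, and test at 4°C and 37°C beside a known binder. Choose a candidate that is blank throughout, then check that cells transfected to display it bind no more lectin than empty-vector cells.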